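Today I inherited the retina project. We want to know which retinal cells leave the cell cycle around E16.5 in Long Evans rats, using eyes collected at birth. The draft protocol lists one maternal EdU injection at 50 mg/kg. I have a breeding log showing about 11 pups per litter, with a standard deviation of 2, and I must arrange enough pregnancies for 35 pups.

Every retina I score comes from an embryo that carried EdU in its dividing tissues for days and survived. Above about 25 mg/kg, that exposure can reduce litter size, whichever organ interests me. Our log describes unexposed pregnancies, so it may promise too many pups.

Before asking for extra females, I will cut the dose to 25 mg/kg. Doses of 10 to 25 mg/kg generally spare litters and still mark neurons well.

For roughly 95% assurance, I need n × m − 1.645 × s × √n ≥ 35, where n counts dams, s is 2, and m is 11 times the fraction retained. Taking that fraction as one, four dams give about 37.

The threshold is uncertain, and I am borrowing it from Sprague Dawley brain work. I will start with two dams, compare live births with the log, count any lost litter as zero, and inspect the retinas. Dim nuclei will send me back to the click reaction first. Bright nuclei in small litters will push me toward 10 mg/kg.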